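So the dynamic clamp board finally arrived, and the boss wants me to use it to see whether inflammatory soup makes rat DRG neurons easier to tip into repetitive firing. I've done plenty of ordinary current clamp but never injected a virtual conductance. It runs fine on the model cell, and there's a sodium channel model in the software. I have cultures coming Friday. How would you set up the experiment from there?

I'd find the smallest virtual sodium conductance that produces repetitive firing, then see whether soup lowers it in the same cell.

Start with 30–40 µm neurons that spike once, since small cells tend to sit near their tipping point, leaving little room to shift. Balance the bridge, correct the junction potential and hold near −65 mV. Check that the model activates below spike threshold and persists. Apply two-second steps at rheobase, raising conductance by 0.02–0.05 nS/pF and rechecking rheobase each time, until you get more than three spikes.

Measure baseline twice, apply soup for five minutes (try 10 µM serotonin and 1 µM each of PGE2 and bradykinin, from frozen aliquots), then retest at the same voltage, finding rheobase afresh, and wash out. If soup alone makes firing repetitive, score the threshold as zero and keep the cell. Analyse absolute differences, since log ratios fail at zero.

Use one cell per coverslip and interleave vehicle controls. If thresholds drift, try perforated patch.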